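A plant biologist naturally assumes that a PCR product of spliced length came from spliced RNA. With the bZIP60 messenger, however, unspliced template yields a little of it, probably because a folded region is miscopied, and resting plants appear to be splicing.

A biochemist likewise assumes that returning copper and zinc to the enzyme SOD1 simply restores it. The treatment can also oxidize cysteines, possibly explaining a resistance to aggregation that gets credited to the metals. Both procedures create forms that nobody ordered.

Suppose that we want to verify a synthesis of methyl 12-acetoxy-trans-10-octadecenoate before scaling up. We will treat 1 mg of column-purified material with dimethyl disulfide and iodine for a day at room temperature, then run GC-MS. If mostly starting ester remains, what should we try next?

Waiting longer assumes that only addition can occur. But the neighbouring acetate, like the fold or the cysteines, offers the procedure another path. Its products could make a clean synthesis appear to have yielded mixed isomers.

Allylic acetates react slowly and mainly by substitution. Four days gives about 60% mono(methylthio) alkenes, as two positional isomers, and just 25% tris(methylthio) compounds. The free alcohol gives mainly the normal bis adduct in a day, but subsequent acid hydrolysis leaves mostly thioethers again.

Extend the reaction to four days, seeking mass 342 and fragments at m/z 171 and 257. These establish only the unit spanning carbons 10 to 12. Hydrogenate another portion over Adams' catalyst, and check by alpha cleavage that the oxygen is on carbon 12.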